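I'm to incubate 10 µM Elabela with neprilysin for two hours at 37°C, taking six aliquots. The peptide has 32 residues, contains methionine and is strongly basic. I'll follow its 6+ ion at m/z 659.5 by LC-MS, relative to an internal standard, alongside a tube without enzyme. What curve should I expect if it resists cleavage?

Injection variability is the obvious worry, but the internal standard covers that. I'm less comfortable letting one narrow signal represent everything uncut. Whatever changes enough to escape a selective detector gets counted as gone. On immunoblots, an antibody against a receptor's tag can show the immature form yet, for unknown reasons, miss the more plentiful mature one.

My mass window is just as selective. Methionine can gain oxygen, adding 16 Da without breaking the chain. With neprilysin, oxidized Elabela can approach half the total in two hours, so I could see a convincing decay with no cleavage at all.

Oxidized full-length peptide is uncleaved, and I must count it. The enzyme-free tube can't be trusted to correct for it, since oxidation may depend on the enzyme preparation. I'll scan the first and last aliquots, then record 659.5, 662.1, 664.8 and any other full-length ions throughout. Their summed areas, divided by the standard, should stay flat if Elabela resists.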